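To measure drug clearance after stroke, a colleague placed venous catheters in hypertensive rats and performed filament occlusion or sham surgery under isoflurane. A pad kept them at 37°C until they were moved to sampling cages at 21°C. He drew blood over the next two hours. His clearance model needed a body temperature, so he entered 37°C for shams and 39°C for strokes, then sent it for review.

Both entries are probably too high. Thermoregulation recovers more slowly than isoflurane clears, so even vehicle-treated shams can reach about 34.5°C roughly 45 minutes after waking, in the middle of his sampling. Fever cannot be assumed to rescue the stroke group, because this strain stays near 37–38°C after occlusion even with warming. Their early dip is likely, though not directly established. He should repeat the sampling with cages half over a 37°C mat, log core temperature every five minutes by implant, and enter the measured values.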